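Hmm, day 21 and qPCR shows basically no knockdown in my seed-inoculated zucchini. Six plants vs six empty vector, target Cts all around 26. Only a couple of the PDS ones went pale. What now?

Most likely the inoculation didn't take in most plants, since your PDS controls barely responded either. This batch can't yet tell you whether the target fragment works.

Run RT-PCR for the vector on the cDNA you have, ideally with primers flanking the insert, and include a pale PDS plant. No vector means failed delivery or spread, while a short band means insert loss. If the insert is intact, check that your qPCR amplicon lies outside the silencing fragment, because viral RNA can mask knockdown. Look at each plant's reference-normalised value and a no-RT control too, since raw Cts of 26 say little alone.

Keep the plants another 7–10 days and resample young expanded leaves from any positives, matching the position that bleaches in the PDS plants.

Meanwhile, start again with fresh cultures, 200 µM acetosyringone and a three-hour induction. If you soaked sprouted seeds for a day at OD600 near 1.0, drop to 0.4, since a dense soak can sharply reduce silencing, possibly by stressing the roots. Zucchini's optimum may differ, so try 0.2 and 0.6 too if seed allows. Compare your seed method with syringe infiltration of newly opened cotyledons at OD600 0.8–1.0, and hold plants at 22–24 °C, since heat is a common culprit. Use 15–20 per construct so you get six infected ones.

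If only injection works, switch to it. If neither bleaches, try another cultivar or vector. If PDS works well but infected target plants still show no knockdown, choose a different 200–300 base fragment.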